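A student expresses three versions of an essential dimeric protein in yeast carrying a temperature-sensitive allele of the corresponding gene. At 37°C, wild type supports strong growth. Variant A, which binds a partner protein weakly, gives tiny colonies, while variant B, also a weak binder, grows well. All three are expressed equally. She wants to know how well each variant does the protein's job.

**1. Which experiment matters most now?**

She should retest all three constructs without the resident protein. She can introduce them into a deletion strain kept alive by a wild-type URA3 plasmid, select against that plasmid on 5-FOA, and confirm loss of its product with a blot that tells the proteins apart. She should then compare growth and activity between hosts at 37°C, keeping temperature out of the explanation.

**2. Why might A's tiny colonies mislead her?**

Inactive resident protein may still occupy the partner. At equilibrium, A's share of bound partner is (M/Km)/(M/Km + R/Kr), where M and R are free variant and resident concentrations, and Km and Kr are their dissociation constants. With equal concentrations and tenfold weaker binding, A gets roughly a tenth. Without a rival, it might bind enough. A defect remaining after removal belongs to A.

**3. Can she trust B's result?**

She cannot yet, because mixed dimers with the resident might sustain a variant that fails alone. Evidence for both effects is narrow and findings vary, so she must let her own host comparison decide.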